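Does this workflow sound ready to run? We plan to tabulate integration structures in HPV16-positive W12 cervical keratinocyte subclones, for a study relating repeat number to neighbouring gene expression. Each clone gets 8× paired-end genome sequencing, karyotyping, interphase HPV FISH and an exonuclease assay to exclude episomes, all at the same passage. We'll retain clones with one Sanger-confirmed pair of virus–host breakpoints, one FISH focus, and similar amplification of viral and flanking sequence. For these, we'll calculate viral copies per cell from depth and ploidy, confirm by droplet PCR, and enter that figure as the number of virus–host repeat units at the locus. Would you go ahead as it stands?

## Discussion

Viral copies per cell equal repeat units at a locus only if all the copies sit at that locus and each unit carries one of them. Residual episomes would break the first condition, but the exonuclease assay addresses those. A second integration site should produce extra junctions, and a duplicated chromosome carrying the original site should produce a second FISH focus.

But would those extra junctions be seen? A virus-only tandem array has just two host junctions however long it is. At 8×, each gets a few reads and could be missed while the alternating array's amplified junctions stand out. FISH can merge neighbouring arrays, and roughly matching amplification leaves room for extra copies. Droplet PCR counts them all. A clone could therefore pass every filter with its repeat number overstated, distorting the relationship with expression.

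I would not proceed until the copies are divided between arrangements. Run a Southern blot with a viral probe and an enzyme that cuts HPV16 once. With episomes excluded, a 7.9 kb band indicates head-to-tail viral repeats, while alternating units give the predicted junction bands. Multiply total copies by the junction bands' share of the signal to estimate alternating units.

Check that figure by fiber-FISH with differently coloured viral and flanking probes, including fibers without flanking signal. Enter only the alternating count for the locus, and list virus-only copies separately.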